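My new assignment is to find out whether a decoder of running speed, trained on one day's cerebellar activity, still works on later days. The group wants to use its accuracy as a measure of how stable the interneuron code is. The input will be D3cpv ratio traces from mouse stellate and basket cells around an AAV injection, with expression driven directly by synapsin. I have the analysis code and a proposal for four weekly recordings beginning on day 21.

A decoder also fails when its input cells are dying, and I would misread that as drift. These interneurons can be imaged by days 3–4, but may stay usable only to about day 6, or day 12 with mannitol. Every proposed recording could come too late.

So I'll request mannitol (15%, 30 mL/kg intraperitoneally, 15 minutes before virus) and conservatively finish by day 10. The latest start is the deadline minus the span of the recordings. Weekly sessions span 21 days and cannot fit. Three sessions two days apart must start by day 6, so I'll take days 5, 7 and 9. Treadmill training goes before injection, using an earlier headplate surgery. I can then claim stability over four days only.

The survival estimates are thinly supported, so we'll pilot our batch with stacks every two days from day 3, setting the deadline two to three days before any beading, swelling or loss. I'll also want stacks at each session and on day 12. Recordings made shortly before damage get flagged before I fit anything, however normal their baselines look.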